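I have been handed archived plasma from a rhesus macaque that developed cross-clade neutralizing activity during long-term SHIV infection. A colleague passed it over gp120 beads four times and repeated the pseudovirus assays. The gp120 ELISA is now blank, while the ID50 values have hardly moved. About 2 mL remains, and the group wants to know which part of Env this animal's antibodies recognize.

My first thought is the apex, but I cannot drop the N332 supersite yet. In humans, perhaps half of broad N332-dependent plasmas deplete poorly on monomers. The blank ELISA only tells me that antibodies binding our particular gp120 are gone.

So most of this plasma should go to single and double supersite glycan knockouts, each beside its parent pseudovirus. I need the doubles because an antibody can fall back on a neighboring glycan. I will divide parent ID50 by mutant ID50 and look for losses in at least four backgrounds, ideally from different subtypes. If those losses are consistent, I will believe them over the beads.

Alongside, I will test apex positions 160, 166, 169 and 171. Interface mutants and MPER peptide competition can address anything left over. My call will rest on the median loss and the fraction of viruses affected.

The human evidence is mixed and may not carry over to macaques, so I will compare bead and knockout results for this animal and any others we map. Proving the epitope would take isolated antibodies.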